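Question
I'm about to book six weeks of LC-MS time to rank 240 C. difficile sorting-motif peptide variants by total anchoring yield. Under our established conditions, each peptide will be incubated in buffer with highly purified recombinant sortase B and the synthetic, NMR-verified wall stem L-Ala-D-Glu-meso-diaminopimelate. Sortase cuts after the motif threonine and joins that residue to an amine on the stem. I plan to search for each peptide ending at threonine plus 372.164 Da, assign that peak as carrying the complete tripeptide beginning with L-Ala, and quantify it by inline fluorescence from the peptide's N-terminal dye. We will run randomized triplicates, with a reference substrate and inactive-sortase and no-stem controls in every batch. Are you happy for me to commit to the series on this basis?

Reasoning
The mass increment is correct. Alanine, glutamate and diaminopimelate residues contribute about 71.037, 129.043 and 172.085 Da, matching the proposed addition to a peptide ending in free threonine acid. What remains unmeasured is whether that mass uniquely represents the intact stem joined at threonine.

Suppose it does not. A variant with alanine immediately after threonine could retain that alanine and acquire only Glu-diaminopimelate, giving exactly the same formula. This would require both cleavage at a different position and a supply of shortened stem. Such fragments would be credible in digested cell wall or a lysate containing hydrolases. Here the stem is synthetic and verified by NMR, the enzyme is highly purified, and cleavage follows threonine. The intact tripeptide is much the stronger assignment. Unrelated peptide impurities of similar mass should also appear in the inactive-sortase or no-stem controls.

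The free stem does offer more than one amine, including the alanine amino terminus and the diaminopimelate side chain. Mass cannot distinguish these linkages, but either product contains the complete tripeptide and counts toward total anchoring. Linkage would matter only for a claim about the attachment site. A stem acylated twice would escape the search, but that requires the initial product to compete successfully with free stem, which is unlikely at the acceptor excess usual in sortase reactions.

Quantification could fail if the variants gave different signals per molecule. That is a real concern for ionization, but much less so for a shared N-terminal dye measured after separation. Hydrolyzed peptide also carries the dye, although adding the charged stem should generally change retention, and the no-stem control shows where hydrolysis product runs. Randomized triplicates and the reference substrate address drift over six weeks.

The assignment is very likely sound, and the assay measures what the ranking requires. The series can be booked as designed, with fluorescence summed if the expected product mass resolves into more than one peak.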